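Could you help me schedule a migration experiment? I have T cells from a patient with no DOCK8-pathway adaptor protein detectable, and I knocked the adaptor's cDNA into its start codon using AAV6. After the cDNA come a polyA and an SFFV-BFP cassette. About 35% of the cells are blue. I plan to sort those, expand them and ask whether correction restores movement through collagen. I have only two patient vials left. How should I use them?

Keep both vials frozen until you have stained your existing culture for the adaptor. SFFV makes cells blue whether or not the cDNA is expressed, and it may suppress the native promoter despite your polyA. You could sort a pure population with no adaptor and wrongly conclude that correction cannot restore migration. The evidence comes from another locus and promoter, so test your own construct.

1. Stain alongside healthy, unedited and AAV-only cells, comparing brightness as well as frequency.
2. Divide the background-subtracted adaptor-positive fraction by 0.35. If the answer is near one and brightness is normal, sort as planned.
3. If it is low, run junction ddPCR with one primer outside the homology arm. Plenty of correct integration means you need a new donor.
4. Build that donor as cDNA without a stop codon, P2A, BFP, WPRE and polyA, with no promoter. Validate it in knockout T cells before thawing a vial.
5. Assay both bulk and sorted cells. If the defect is cell-intrinsic, bulk rescue should roughly follow the adaptor-positive fraction.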